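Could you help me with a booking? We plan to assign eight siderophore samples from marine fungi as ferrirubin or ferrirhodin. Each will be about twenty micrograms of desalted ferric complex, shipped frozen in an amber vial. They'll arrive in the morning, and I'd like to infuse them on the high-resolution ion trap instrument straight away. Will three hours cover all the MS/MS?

Salt suppression is what usually eats up an infusion session, but your samples will be desalted. Your timetable does assume, however, that the species in the vial is the right one to fragment. A structural difference can be obvious in the fragments of one form of a molecule and barely visible in those of another.

With iron attached, trans ferrirubin and cis ferrirhodin give much the same spectrum. You would finish on time with eight good spectra and no reliable assignments, perhaps believing that all eight were one compound.

Without iron they take different fragmentation routes, although the reason isn't known. So put a day of bench work first. Give each aqueous sample 30 minutes at 60 °C with excess 8-hydroxyquinoline, follow with five chloroform extractions, and pass the aqueous layer through C18. Those are milligram-scale conditions, so begin with part of one sample and check that its mass falls by 52.91 Da.

In the main session, select the protonated ligand at m/z 958.47, start near 35% normalized collision energy, and vary it to see that the pattern holds. Trans loses an internal hydroxyornithine, 130.074 Da, and keeps its three acyl groups. Cis mostly drops those groups in steps of 112.052 Da, with a minor loss of 130.063 Da that you can distinguish at a resolving power near 100,000. Book a short slot for the trial portion, and move your three hours to after all eight are iron-free.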